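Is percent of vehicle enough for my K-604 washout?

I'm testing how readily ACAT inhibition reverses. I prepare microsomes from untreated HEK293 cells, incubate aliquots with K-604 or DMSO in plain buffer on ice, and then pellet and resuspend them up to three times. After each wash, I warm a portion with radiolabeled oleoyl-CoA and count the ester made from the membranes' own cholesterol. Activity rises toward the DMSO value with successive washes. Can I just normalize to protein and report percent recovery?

Yes, that calculation suits your experiment.

ACAT washouts become misleading when the inhibitor is applied to living cells. Those cells keep delivering cholesterol to membranes around the blocked enzyme, and removing the drug releases a burst of esterification. Measuring enzyme recovery then requires solubilized lysates in mixed micelles with excess cholesterol.

You added the drug after isolating the membranes. Both sets of aliquots began with the same cholesterol, and there is no cellular synthesis or transport to supply more. Your DMSO aliquots also consume essentially none while sitting on ice without acyl-CoA. The two arms therefore enter the reaction with matching substrate, and their difference reflects the inhibition that remains.

Subtract the blank, divide by reaction time and protein, and express each treated sample as a percentage of DMSO microsomes washed the same number of times. Measure protein after resuspension, because each spin loses some material, and stay within the linear range for time and protein. Plot the percentages against wash number, with the unwashed pair as your starting point.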